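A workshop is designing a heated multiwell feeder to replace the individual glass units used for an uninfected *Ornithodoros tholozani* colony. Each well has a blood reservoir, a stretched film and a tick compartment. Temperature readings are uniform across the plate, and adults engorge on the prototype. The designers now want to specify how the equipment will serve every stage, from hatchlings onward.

The requirement follows from what produces an engorged tick.

1. In any membrane feeder, the fraction that engorges equals the fraction reaching blood multiplied by the fraction of those that then drink fully.
2. These larvae appear too small to attach to film. The first factor therefore stays low, however evenly the wells are heated.
3. Larvae can survive and drink when submerged. Placing them in blood removes the limiting step, so the design needs a separate rack for overnight immersion.

The quantities come from practice and may not be optimal. Load each 1.5 mL conical tube with five larvae, 14–32 days past hatching, and 100 µL of heparinized bovine blood, up to a week old and *Borrelia*-negative by PCR. Hold the rack overnight in a 35°C bath. Drain, wash three times with phosphate-buffered saline, and dry on tissue. Keep engorged larvae separately in ventilated tubes at 25°C and 80% relative humidity in darkness, and repeat for unfed larvae a week later.

Confirm that a few timed tubes yield nymphs before filling the rack.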